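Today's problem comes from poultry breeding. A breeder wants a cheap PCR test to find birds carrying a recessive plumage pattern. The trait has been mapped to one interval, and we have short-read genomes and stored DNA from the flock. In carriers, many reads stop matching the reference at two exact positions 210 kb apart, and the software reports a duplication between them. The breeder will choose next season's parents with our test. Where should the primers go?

An aligner can only place reads on sequence that the reference contains. If carriers have extra DNA, its reads may settle on a short matching repeat at an intact site, clipped exactly where the match ends. Primers designed for that supposed duplication could target a junction no bird has.

So establish the allele first. List every clipped cluster in the interval, with mate and supplementary positions, and search both portions of the reads against the genome for shared repeats or missing sequence. Amplify across each site separately by long-range PCR from clean flanks, using both homozygous classes and allowing for oversized products. Sequence these with long reads. Where patterned birds match the reference, the site is probably intact.

Next, polish the recovered allele with short reads, splice it into the reference, and remap the flock. Carrier reads should cross its junctions unclipped, and every cluster should vanish, including the distant one. Leftovers suggest misassembly or a second variant.

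Now design your test, with one product across a verified junction and another specific to the ordinary allele.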